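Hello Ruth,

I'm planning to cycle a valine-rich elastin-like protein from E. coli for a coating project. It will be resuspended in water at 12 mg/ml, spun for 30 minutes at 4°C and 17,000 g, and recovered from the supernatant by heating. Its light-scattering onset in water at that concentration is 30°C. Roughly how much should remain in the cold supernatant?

Hello Anil,

A long clarifying spin of a concentrated, self-associating protein does invite a question about losses. Where molecules have begun to cluster, extra minutes probably sediment extra product. With an elastin-like protein that starts aggregating near 4°C, that can cost about a third in half an hour, and one shortens the spin before resorting to urea, which can abolish the warm precipitation.

That loss needs aggregates to be present in the cold, however. Yours don't appear until 30°C, a full 26 degrees above the spin, and individual protein molecules barely sediment at this force. Expect nearly all the dissolved protein in the supernatant, apart from what is in the liquid wetting the pellet. Run the 30 minutes as written, decant, and go on to heating.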